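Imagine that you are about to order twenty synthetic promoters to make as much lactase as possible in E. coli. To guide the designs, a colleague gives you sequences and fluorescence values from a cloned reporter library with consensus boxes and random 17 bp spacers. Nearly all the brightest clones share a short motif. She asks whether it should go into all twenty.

Hold the order, because that motif could be a brake. Such libraries can lose most variants before colonies appear, even with weak translation, leaving dampened promoters and a false ceiling. The evidence is limited, so check hers. Rebuild it in replicate beside short-spacer and promoterless libraries, matching DNA and cells. Divide its colony count by theirs, and sequence several dozen clones from each. Low yield with an excess of the motif suggests that it helped cells survive. Before adopting it, fix it in an otherwise random library and measure what it does to output.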